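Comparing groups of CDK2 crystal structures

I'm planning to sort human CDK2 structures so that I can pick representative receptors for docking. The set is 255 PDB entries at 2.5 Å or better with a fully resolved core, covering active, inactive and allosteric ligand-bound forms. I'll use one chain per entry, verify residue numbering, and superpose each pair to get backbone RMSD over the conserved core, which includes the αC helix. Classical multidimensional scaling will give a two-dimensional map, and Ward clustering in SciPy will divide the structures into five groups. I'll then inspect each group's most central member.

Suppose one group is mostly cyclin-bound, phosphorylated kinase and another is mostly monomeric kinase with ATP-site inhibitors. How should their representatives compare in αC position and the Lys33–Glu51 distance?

Think about what each kinase molecule has been through. As a monomer in solution, CDK2 mostly holds its αC helix swung outward, with a short helix at the start of the activation segment blocking its return. An ordinary ATP-site inhibitor settles against the hinge and usually leaves that arrangement alone. When cyclin binds, it pushes and rotates αC inward and the blocking helix melts, while Thr160 phosphorylation secures the activation loop.

Does the molecule keep that state until it is measured? During days of crystal growth, the cyclin stays bound and the phosphate stays attached. Minutes or hours of soaking, a brief cryoprotectant transfer and flash cooling can shift side chains and loops, but reversing αC would require a major rearrangement within the lattice. That is unlikely for a typical member of either group. Extracting one chain afterwards leaves the cyclin's imprint in its coordinates.

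You might also wonder whether Ward linkage is imposing the groups. It could change how the monomers are subdivided or where allosteric complexes fall, and five groups need not mean five states. To change this comparison, however, it would have to give you a central member from the wrong side of a helix displacement of several ångströms. Your RMSD includes that helix, and the groups already track cyclin binding, so this is very unlikely.

Expect the cyclin-bound, phosphorylated representative to be αC-in, with Glu51 pointing into the cleft and forming a salt bridge with Lys33, roughly 3 Å from the lysine NZ to the nearest carboxylate oxygen. The monomeric representative should be αC-out, with Glu51 facing solvent and the bridge broken, typically by well over 10 Å. They are sensible active and inactive docking receptors, provided both side chains are well modelled in the entries you select.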